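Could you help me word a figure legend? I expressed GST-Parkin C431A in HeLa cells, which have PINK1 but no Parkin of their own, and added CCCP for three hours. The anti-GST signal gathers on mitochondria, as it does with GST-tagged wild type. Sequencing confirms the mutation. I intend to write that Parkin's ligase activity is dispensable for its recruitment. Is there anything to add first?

Hold that claim, because GST can produce this result. It dimerizes, letting inactive Parkin accumulate on scarce phospho-ubiquitin without the ubiquitination feedback that GFP- or HA-tagged Parkin needs.

Compare wild type and C431A with both HA and GST, alongside vehicle controls, and base your claim on the HA pair. Expect HA-C431A to recruit poorly. Add GST-C431A/A320R, which should lose recruitment because it binds phospho-ubiquitin poorly.

The same multivalency can be used deliberately: oligomeric Ash-Parkin C431A traps fleeting E2 partners in foci when they carry tetrameric Azami-Green.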